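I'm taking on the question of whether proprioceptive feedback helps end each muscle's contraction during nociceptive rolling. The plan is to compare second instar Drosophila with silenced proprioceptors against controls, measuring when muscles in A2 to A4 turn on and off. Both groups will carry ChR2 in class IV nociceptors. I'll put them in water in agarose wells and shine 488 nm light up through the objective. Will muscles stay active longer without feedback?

A rushed analysis could report that feedback has no effect on duration when all I had timed was how long a muscle stayed in sight. In this preparation, contracting views normally outnumber relaxing ones by about four to one, and they can't be trusted to show activation ending. Seeing both roll directions equally often wouldn't protect me, since that happens alongside the skew.

Onsets are straightforward. I'll take them from contracting views, checking in controls that recognizable muscles brighten and shorten in a reproducible sequence.

Offsets need views of muscles leaving the bend. I'll start by scoring the visible phase in roughly 20 rolls per genotype, as I can't assume silenced animals orient like controls. If both phases are equally represented, the rig stays as it is.

If I see little relaxation, my next move is a stimulus on the far side. Larvae do roll toward the stimulated side, but stronger activation near the light is only a hypothesis. That side is also lowest and faces the glass. And the 488 nm imaging beam may keep driving ChR2 at any usable brightness. A reversal would give me control over phase, whereas the same skew would leave me without an explanation.

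Failing that, more rolls will supply views regardless of mechanism. For ten relaxing views per genotype I'll pencil in 60 rolls each, a ratio still to be validated. Few larvae roll, so the crosses must provide far more animals.

If that exceeds what I can rear, I'll try Goro activation. It produces both orientations, though whether relaxation becomes more frequent is an open question. Some rolling pathways also skip these command-like neurons, which matters for a feedback experiment. I'd switch only after 20 more rolls showed a higher relaxing fraction.

I'll settle on one arrangement for both genotypes after the pilot and compare offsets only in relaxing views.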